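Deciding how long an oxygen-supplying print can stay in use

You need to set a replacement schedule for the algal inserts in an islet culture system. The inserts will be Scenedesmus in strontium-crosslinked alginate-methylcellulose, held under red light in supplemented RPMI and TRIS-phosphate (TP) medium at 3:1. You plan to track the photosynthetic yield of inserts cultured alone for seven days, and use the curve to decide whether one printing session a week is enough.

Yield curves from these inserts depend on the first liquid they enter after crosslinking. If it is the RPMI blend, the algae do not grow and their yield falls below detection within four days. Treating that curve as their working life would commit you to reprinting inserts that fail for an avoidable reason. Inspection gives no warning, because fresh prints look normal.

To prevent the decline, finish the ten minutes in 70 mM SrCl₂, remove the solution, and immerse the inserts in TP without delay. Wait five minutes before changing to the blend. This is effective even though its mechanism remains unexplained. A 30-second dip leaves only about a fifth of the usual yield.

If yield is low, check the handling record first. Replace inserts that were merely rinsed or transferred directly. Keep properly soaked ones, which stay viable on their own for at least a week and can need four to seven days to reach full yield. Base the replacement schedule on a complete seven-day curve from soaked inserts.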